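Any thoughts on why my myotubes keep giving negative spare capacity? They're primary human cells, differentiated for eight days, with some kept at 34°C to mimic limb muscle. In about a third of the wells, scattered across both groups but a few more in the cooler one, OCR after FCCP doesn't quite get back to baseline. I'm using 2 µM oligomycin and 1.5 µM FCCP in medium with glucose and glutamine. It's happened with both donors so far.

My best bet is that FCCP is underestimating the maximum, because your medium has no pyruvate and the dose may be off. Negative spare capacity is nearly always an assay artefact. Add 1 mM pyruvate to about 10 mM glucose and 2 mM glutamine, at pH 7.4, and titrate fresh FCCP from 0.5 to 3 µM at both culture temperatures. A brief peak followed by a fall suggests too much, while a low, steady plateau suggests too little.

Oligomycin can also depress the subsequent maximum, so try 1 µM and include wells given FCCP without it. If those recover, measure maximal respiration separately that way. All of this fits on one plate.

Because the bad wells are scattered, also look for myotubes lifting during mixing, which is common by day eight. Compare images before and after the run, and check the ports for leftover FCCP. If cells are peeling, use a thin Matrigel coating and assay on day five or six.

Should the response stay weak in intact wells, try titrating BAM15, which usually has a wider working range. I wouldn't read anything into the 34°C difference yet, and don't zero or discard the negative values unless you can show those wells failed, as that would bias the comparison.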